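Removing human cells from a blood culture is supposed to leave a sequencer more capacity for the microbes. But the resulting DNA can be impure, and can quickly disable the tiny pores through which a nanopore instrument reads it. Contaminants carried through the preparation are the probable culprit.

Food chemists meet a related problem when they use an enzyme to cut up blood plasma proteins. Small dissolved substances, possibly salts, restrain the cutting, and more occurs once they are dialysed out. Both methods depend on what surrounds the molecule of interest as well as on how much of it there is.

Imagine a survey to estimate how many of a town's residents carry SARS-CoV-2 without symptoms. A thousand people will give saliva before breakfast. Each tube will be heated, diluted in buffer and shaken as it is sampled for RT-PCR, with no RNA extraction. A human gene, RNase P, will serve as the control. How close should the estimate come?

Once again, a delicate reaction receives its target in mixed company, which can make a substance that is present seem absent. The copying enzymes take the place of the pores or the protein cutter, and particles in saliva are the probable interference. The survey may therefore undercount, and recruiting more people would not correct it.

Fortunately, particles are easier to leave behind than dissolved salts. Shaking just before transfer can delay the viral signal past the cutoff, so let each heated, buffered tube stand for at least five minutes and pipette only the upper liquid. Because laboratories report differing results, first add inactivated virus to a few dozen individual negative salivas and test them both ways. Even settled samples sometimes lose the viral signal while RNase P amplifies normally, so report the fraction of spiked samples missed alongside the town's estimate.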